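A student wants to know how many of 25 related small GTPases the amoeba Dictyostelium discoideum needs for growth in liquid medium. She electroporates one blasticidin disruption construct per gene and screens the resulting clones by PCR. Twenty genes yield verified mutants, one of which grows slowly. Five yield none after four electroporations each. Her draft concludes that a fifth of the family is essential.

**Question 1. Suppose her procedure fails for 15% of dispensable genes, and 5% of this family is essential. What do the five failures show?**

They show very little. Technical failure alone would give about 0.15 × 25, or nearly four. With essential fraction p and technical failure rate f, and assuming essential genes never yield mutants:

P(essential | failure) = p / [p + (1 − p)f].

Here that is 0.05 / (0.05 + 0.95 × 0.15), or about a quarter. Most of the five would be dispensable. If p were 0.4, the answer would be about four-fifths, which is why redundant families are particularly deceptive. These inputs are only suppositions, and she should estimate f from targets already known to be dispensable in this organism.

**Question 2. Would four more electroporations settle the matter, and what should she do next?**

Further failures would settle nothing. Repetition protects against bad luck, but each attempt inherits the same construct and locus. She should mark all five "Undetermined (no disruptants recovered)" and search for verified mutants made elsewhere. Genome-wide predictions and knockdown results should be noted separately because neither is decisive. For the genes still open, she needs conditional inactivation. She should confirm the genetic change and, where possible, disappearance of the protein, then compare growth with mock-treated cells over several generations.

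**Question 3. What may her final table claim?**

A gene is "Essential" only when verified inactivation stops the cells multiplying, ideally in independent clones or by two approaches. It is "Dispensable in vitro" when a verified mutant keeps multiplying, with the evidence named. That includes her slow mutant, whose growth rate belongs in another column. Untested failures remain undetermined and are not counted as essential. At present she has twenty dispensable genes and five unresolved ones. Any of the twenty might still matter during development, in other conditions, or when a relative is also missing.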